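Anchoring enzymes on yeast fat droplets is meant to raise the output of an oily product. However, two anchored enzymes that each help separately can yield less together than the better one alone, probably because droplet surface is limited. In general, success tested apart may not survive the arrival of a competitor.

**Exercise.**

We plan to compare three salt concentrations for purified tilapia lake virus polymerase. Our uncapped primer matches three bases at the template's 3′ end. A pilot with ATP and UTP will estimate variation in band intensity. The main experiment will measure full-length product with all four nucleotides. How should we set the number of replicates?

**Solution.** The pilot omits ingredients of the real experiment, so it cannot reveal crowding by them. Here the scarce space is the +1 nucleotide site, which holds template base 2. With base 3 sequestered, the primer sits badly, and CTP, matching base 2, probably ousts it. Expect weak pilot bands, then blank lanes that no replication can rescue, with no unprimed product either.

Fix the primer before counting replicates. Pairing beyond +1 defeats the purpose of extra stability, so use two matches, ending opposite base 2. Test ATP and UTP, then add CTP, then use all four. Estimate variation from that last mix, and calculate the replicates from it.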